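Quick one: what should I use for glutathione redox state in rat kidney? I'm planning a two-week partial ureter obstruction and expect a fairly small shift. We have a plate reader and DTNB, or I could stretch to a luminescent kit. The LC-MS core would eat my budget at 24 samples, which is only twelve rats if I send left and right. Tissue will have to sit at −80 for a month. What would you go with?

I'd use your DTNB in the glutathione reductase recycling assay, measuring total glutathione and GSSG separately, and put the savings toward time-matched sham rats. The opposite kidney takes on extra work and shares circulating signals, so its redox state may move too, hiding or inflating a small shift. That's uncertain with partial obstruction, so compare both sides with sham.

You'll need reductase, NADPH, sulfosalicylic acid, 2-vinylpyridine and triethanolamine. For a small shift, handling is critical, because oxidizing just 1% of the GSH can noticeably inflate GSSG.

- Freeze tissue in liquid nitrogen within seconds, sampling the same region each time. Kidney's gamma-glutamyltransferase degrades glutathione quickly, but a month intact at −80 is reasonable.
- Homogenize it still frozen in ten volumes of cold 5% sulfosalicylic acid, then spin.
- For GSSG, add 2 µL vinylpyridine per 100 µL supernatant in a hood, adjust to pH 6 to 7 with triethanolamine, and leave for an hour. Treat standards identically.
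- Read triplicates kinetically at 412 nm, keeping each rat's kidneys on one plate alongside shams. Calculate GSH as total minus twice GSSG, and report both alongside the ratio.

First, process five pieces of one healthy cortex and check GSSG spike recovery. If the scatter approaches your expected shift, switch to LC-MS with N-ethylmaleimide trapping at extraction, spending your 24 samples on twelve obstructed and twelve sham kidneys. The luminescent kit mainly buys sensitivity for tiny samples, which you don't need with rat kidney.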